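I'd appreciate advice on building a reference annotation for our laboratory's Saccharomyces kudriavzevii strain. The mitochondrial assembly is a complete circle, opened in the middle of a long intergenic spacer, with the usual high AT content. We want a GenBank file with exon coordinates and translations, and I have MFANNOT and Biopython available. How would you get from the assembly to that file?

A gene split across the ends of the sequence is the familiar hazard with circular genomes, but opening yours in a spacer avoids it.

The less visible difficulty is that you need both positions and translations, and the program takes a single code for both. A triplet's meaning inside a gene doesn't tell you whether it can start one. Software that conflates the two will push genes outward wherever that triplet is common nearby.

MFANNOT does so with AUA if you give it your species' code, table 3. Initiation at AUA is unproven in yeast mitochondria, yet your spacers are rich in it, so the reference would pass false 5′ extensions to everyone who used it.

Build the file in two passes. First run MFANNOT with `-g 4` for the positions alone. UGA is still tryptophan in that table, so nothing will be cut short. Then use Biopython to join each gene's exons and translate them with table 3, restoring threonine at CUN and methionine at AUA. Replace MFANNOT's translations with these, set `/transl_table=3` on each CDS, and make sure that the core genes all begin with ATG.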